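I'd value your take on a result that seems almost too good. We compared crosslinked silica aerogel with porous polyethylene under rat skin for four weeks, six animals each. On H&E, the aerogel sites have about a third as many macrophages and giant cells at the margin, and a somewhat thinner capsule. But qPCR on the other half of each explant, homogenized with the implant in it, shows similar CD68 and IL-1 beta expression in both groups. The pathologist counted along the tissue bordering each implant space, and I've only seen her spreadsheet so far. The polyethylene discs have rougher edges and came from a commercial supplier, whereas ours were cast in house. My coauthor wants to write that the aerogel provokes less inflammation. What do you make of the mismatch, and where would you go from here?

I wouldn't write that yet. My first suspicion is that the aerogel sites are undercounted. Polyurea-crosslinked silica aerogel, if that's your formulation, readily detaches from poly-L-lysine, silane and Superfrost slides early in staining, and may take adherent macrophages and giant cells with it. The pathologist would then count what remains around a hole, while qPCR includes everything on the implant. I can't tell that from a spreadsheet, but "implant space" makes it worth checking.

1. Look at the slides with her first, and ask which coating was used. Is aerogel present, with an intact cell layer against it? Torn margins or cells on stray fragments suggest loss. Compare an unstained wax section with its stained neighbor. If it's being lost, recut both groups onto glass coated with egg albumin, which can hold this aerogel through H&E. Confirm retention on a trial slide, especially with a different crosslinker, and use tape transfer if needed. Record any interface that remains disrupted as not assessable.
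2. Check whether the assays sampled the same thing. Margin counts omit cells in pores and cracks, while bulk qPCR depends on how much surrounding tissue was included. Stain for CD68, checking separately that the aerogel stays on through immunostaining, and count the interface, interior and capsule separately, with the animal as the unit. Transcripts needn't track cell numbers, so fewer but more active cells is also possible.
3. Examine the qPCR confidence intervals, since six animals per group may not exclude a substantial difference. Check RNA yield, integrity and reference gene Cq values too. Silica can bind RNA in some extraction buffers, which you can test by processing control tissue with and without a blank disc.

If the interfaces are intact and the recount holds, I'd believe the histology. It still wouldn't isolate material chemistry, because rough edges and open pores encourage giant cells by themselves. Compare the flat faces away from the edges now. In the next study, add smooth polyethylene of matching shape, match sterilization, test both materials for endotoxin, and include an earlier time point.

The thinner capsule is encouraging and less vulnerable to section loss. If the slides check out, you could write that aerogel sites had fewer marginal macrophages and giant cells than porous polyethylene at four weeks, with no detected difference in CD68 or IL-1 beta expression.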